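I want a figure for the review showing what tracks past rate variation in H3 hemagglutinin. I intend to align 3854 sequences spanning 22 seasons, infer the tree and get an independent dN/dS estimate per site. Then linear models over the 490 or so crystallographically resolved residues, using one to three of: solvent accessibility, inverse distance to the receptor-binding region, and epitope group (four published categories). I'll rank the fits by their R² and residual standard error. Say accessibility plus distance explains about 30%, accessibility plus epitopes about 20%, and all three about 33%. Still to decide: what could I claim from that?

Your R² measures how much of the spread in estimated dN/dS lines up with each set of predictors, so first consider what useless predictors would achieve. Scoring on the fitted sites does flatter a model, but each irrelevant coefficient adds only about 1/490 of the remaining variance. With five or six coefficients, that is roughly one percentage point in total. Overfitting would need to be about ten times larger to rival your main gap, and it favours the epitope model, which has more coefficients and still loses. Residual standard error already allows for those degrees of freedom.

The rates also respond to things besides selection in people. Sites with few substitutions give noisy estimates, which mainly lowers R² for every model. Adaptation during egg or cell passage is more directional, because it often affects residues near the receptor pocket. It could inflate the distance contribution, but it would have to supply much of that signal to reverse the ranking, and natural antigenic change also concentrates there. I would check passage annotations and, if passaged isolates are common, repeat the fit using internal branches.

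The predictors also overlap, since antibodies bind exposed residues around that pocket. If distance merely restated the epitope categories, adding it would gain almost nothing. Instead it adds about 13 points, whereas adding epitopes to accessibility and distance gains about three. That smaller gain exceeds the roughly half point expected by chance, although spatial clustering makes its formal significance less secure.

You can claim that, across these 22 seasons, accessibility plus proximity to the receptor-binding region tracks site-wise rate variation better than accessibility plus these published epitope categories, about 30% against 20%, and that the categories add little once both structural measures are included. Plot adjusted R² and note that about two-thirds of the variance, including estimation noise, remains unexplained. That supports your retrospective figure, though it does not establish forecasting ability or show that antibody selection is unimportant.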